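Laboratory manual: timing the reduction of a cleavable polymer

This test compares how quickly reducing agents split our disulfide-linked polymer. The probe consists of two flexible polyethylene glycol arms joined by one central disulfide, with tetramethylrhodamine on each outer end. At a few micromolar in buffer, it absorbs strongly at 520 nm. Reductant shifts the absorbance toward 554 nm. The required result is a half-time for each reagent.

1. Interpret the fading 520 nm band as loss of stacked dye pairs through cleavage. Stacking can mislead when nearly linkerless dyes are wedged in a stiff assembly and gain room to align as it opens. Here the polymer arms let them turn from the outset, and the products diffuse apart, so absorbance is sufficient.

2. Scan untreated and fully reduced probe at equal concentration. Their absorbances at 554 nm, A0 and A∞, define the ends of the reaction.

3. Add at least a twentyfold excess of reductant and record A554 over time. The excess keeps its concentration effectively constant. Hold pH and temperature fixed, because both affect reduction rates.

4. Run free dye with the same reductant alongside. This reveals any direct chemical loss of color that would distort the trace.

5. Fit A(t) = A∞ + (A0 − A∞)exp(−kt), since one bond breaks per probe under pseudo-first-order conditions.

6. Report the half-time as ln(2)/k, together with the reductant concentration, so that reagents can be compared on equal terms.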